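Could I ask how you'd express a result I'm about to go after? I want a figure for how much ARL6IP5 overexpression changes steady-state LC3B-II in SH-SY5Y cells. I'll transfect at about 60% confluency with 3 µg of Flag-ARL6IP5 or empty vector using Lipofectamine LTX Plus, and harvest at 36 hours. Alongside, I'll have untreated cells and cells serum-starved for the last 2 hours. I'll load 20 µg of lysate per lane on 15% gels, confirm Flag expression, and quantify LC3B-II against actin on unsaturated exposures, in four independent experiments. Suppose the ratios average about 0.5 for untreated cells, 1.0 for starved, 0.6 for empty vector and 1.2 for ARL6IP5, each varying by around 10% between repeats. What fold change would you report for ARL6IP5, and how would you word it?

I'd report twofold, which is 1.2 divided by the empty-vector value of 0.6. Could lipofection itself be raising LC3B-II? Perhaps a little, since empty vector sits about 20% above untreated, but both transfected groups get the same reagent and amount of DNA, so that comparison already accounts for it. A doubling is also well beyond your 10% scatter, and starvation shows that the blot picks up the expected response.

I'd calculate the ratio within each experiment, then write, "Flag-ARL6IP5 overexpression increased steady-state LC3B-II, normalized to actin, approximately 2.0-fold relative to empty vector in SH-SY5Y cells 36 hours after transfection (four independent experiments)," adding the confidence interval from those four ratios.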